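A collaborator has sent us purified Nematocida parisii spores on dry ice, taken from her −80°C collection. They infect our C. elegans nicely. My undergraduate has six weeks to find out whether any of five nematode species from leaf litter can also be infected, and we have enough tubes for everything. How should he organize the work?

Have him start a live infection in C. elegans now, then expose larvae of all five species to equal doses on the day he purifies new spores, alongside permissive and spore-free controls. He should call no species uninfected until it has faced these never-frozen spores. The shipped stock may have lost its ability to infect marginal hosts at −80°C, and success in an easy host cannot exclude that. Support for this effect is limited, so if time allows, he can freeze part of his preparation and retest the least susceptible host it infected.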